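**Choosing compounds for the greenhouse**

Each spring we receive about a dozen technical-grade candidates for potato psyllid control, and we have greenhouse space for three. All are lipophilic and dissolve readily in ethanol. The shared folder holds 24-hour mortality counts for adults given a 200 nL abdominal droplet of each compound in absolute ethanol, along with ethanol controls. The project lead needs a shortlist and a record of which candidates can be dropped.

1. Drop nothing on these counts alone. A fully dissolved compound can be delivered so poorly to a waxy insect that its potency is understated tenfold or more.
2. Retest with 0.01% Tween-80 before changing solvent or raising doses, since this surfactant can reveal hidden activity. Bring 100 µL to 10 mL with ethanol, then dilute hundredfold in ethanol.
3. Use that vehicle for every dilution and control, so that only the dose varies. Treat about ten adults per dose in three cohorts.
4. Run matched ethanol-only doses with their own control. Activity seen only with Tween means formulation was limiting. Evidence covers few compounds, so this also checks the benefit for ours.
5. Require vehicle mortality below 10% at 24 hours. Remove background deaths with (T − C)/(1 − C), where T and C are the treated and control proportions dead.
6. Shortlist from the new LD50s and their confidence intervals, stating the vehicle, because the old ranking may partly reflect delivery. For candidates that fail both ways, consider other adjuvants, higher doses or injection.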